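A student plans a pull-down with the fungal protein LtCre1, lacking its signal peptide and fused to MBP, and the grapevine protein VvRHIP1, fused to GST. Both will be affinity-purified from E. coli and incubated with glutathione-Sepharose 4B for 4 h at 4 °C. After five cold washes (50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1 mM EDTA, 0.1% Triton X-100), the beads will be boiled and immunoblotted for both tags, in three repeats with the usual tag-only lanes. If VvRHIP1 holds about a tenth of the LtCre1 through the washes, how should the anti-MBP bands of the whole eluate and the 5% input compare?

I am comparing about 10% of the LtCre1 in the eluate with 5% in the input, so I start from a ratio of two. Could anything run out? Glutathione-Sepharose holds roughly 5 µg or more of GST protein per microlitre, so a typical 20 µL bed comfortably captures a few micrograms of bait. Dissociation during washing is already included in the stated tenth, and boiling in sample buffer should release nearly everything retained.

I also wonder whether the fusion could stick to GST or the beads. To distort the comparison appreciably, several percent of the input would have to survive five washes with salt and Triton. If each wash leaves roughly a tenth of the liquid behind, free carryover is negligible. A soluble MBP fusion usually sticks at only trace levels, and the GST-only lane would reveal anything larger.

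Finally, if the input reaction contains roughly 2 µg, the lanes hold 200 and 100 ng. Both are easily detected, so I would use a short exposure to avoid saturation.

I expect the eluate's anti-MBP band to be about twice as intense as the 5% input band, at the same fusion-protein size, with little or no corresponding signal in the tag-only controls.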